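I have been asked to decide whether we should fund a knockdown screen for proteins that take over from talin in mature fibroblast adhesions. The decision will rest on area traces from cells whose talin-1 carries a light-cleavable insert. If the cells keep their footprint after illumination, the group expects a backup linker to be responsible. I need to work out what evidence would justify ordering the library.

An area trace comes from a chain of events: light acts on the insert, the halves part, and tension pulls the edge inward. A flat trace cannot tell me that a backup took over. With PhoCl or PhoCl2c in talin, fibroblasts stay spread through minutes of strong 405 nm exposure even though the linkage is essential. We could spend the budget chasing nothing.

I will use AsLOV2(V416L)-Zdk2, which often collapses these cells in tens of seconds. I want the split after residue 447, since opening talin after 1973 mainly disturbs large peripheral adhesions. The head gets mCherry–AsLOV2(V416L), and the remainder gets Zdk2–YPet. Dark rescue of null cells must require both.

I will watch at 514 and 561 nm, avoid 488 nm, and start repeated 458 nm pulses around 3.2 mW/cm² with four scan iterations. An equally illuminated light-insensitive control must stay unaffected. Parting colors will indicate release, while overlap leaves the question open.

I will hold the library order unless cells with confirmed release keep their footprint under mechanical stress.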